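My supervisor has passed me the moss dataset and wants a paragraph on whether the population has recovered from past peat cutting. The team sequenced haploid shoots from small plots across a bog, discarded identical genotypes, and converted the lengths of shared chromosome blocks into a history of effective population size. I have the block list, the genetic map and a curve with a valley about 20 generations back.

I need to know who is related before I write about recovery. Neighboring shoots could come from one capsule, and discarding clones leaves siblings in. Their blocks trace to ancestors less than 1.5 generations ago, yet can help carve an IBDNe valley around generation 20 even with perfect calls. Going from a 2 cM to a 4 cM minimum would preserve those blocks while costing me information about older times.

Reports from other groups are mixed, and moss needs its own benchmark. I'll simulate a smooth history with our sample size, recombination rate and marker density, keeping the genealogies. Then I'll fit true and called blocks with and without the youngest ones, dropping calls that overlap them within a pair. If the explanation applies, much of the valley should fill in.

Our actual blocks come without ages. I'll divide each pair's shared length by map length and prune at 0.5, 0.35 and 0.2. That is unvalidated and could inflate recent sizes, so I'll calibrate it on the simulations. My paragraph will give only the broad trend unless independent records support a recovery.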